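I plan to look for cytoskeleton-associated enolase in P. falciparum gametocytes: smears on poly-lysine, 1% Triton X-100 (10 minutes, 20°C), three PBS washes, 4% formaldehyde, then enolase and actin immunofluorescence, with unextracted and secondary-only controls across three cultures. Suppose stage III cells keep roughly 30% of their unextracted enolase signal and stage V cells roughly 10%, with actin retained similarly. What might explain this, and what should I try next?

I first think about what changes between these stages. Stage III gametocytes have a substantial subpellicular microtubule array with associated actin, and that scaffold is largely dismantled by stage V. Enolase attached to it would become more extractable with maturity. I take the actin result to mean a parallel fall, which fits, although it does not show that enolase binds actin.

Then I ask what else could hold protein back. Drying the smear can make soluble protein insoluble, poly-lysine can capture released protein, and Triton leaves haemozoin and nuclear material that offer further binding surfaces. These could account for much of a 10% floor, but they would need to work three times better at stage III to explain the difference. Simple trapping seems less likely, since ten minutes in 1% Triton is ample for a free enzyme to leave so small a cell.

The opposite risk is loss before fixation. Triton and three PBS washes do nothing to stabilise microtubules or short parasite actin filaments, and fragile stage V remnants could detach from the glass. That could substantially exaggerate the difference, so I would measure individual identifiable remnants and count cell losses.

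Finally, formaldehyde can mask epitopes more in intact cytoplasm than in extracted cells. The unextracted controls need permeabilising after fixation, and even then the percentages are only approximate protein fractions. Red cell actin may also contribute unless the antibody is parasite-specific.

My leading explanation is a detergent-resistant enolase pool that declines as the immature cytoskeleton is dismantled. Next I would extract undried cells in a cytoskeleton-stabilising buffer, stain for tubulin and a soluble marker such as cytosolic GFP, and blot pellet and supernatant. I would then disrupt actin and microtubules separately in stage III cells, confirming that each polymer is actually lost. Enolase leaving with one polymer, while GFP washes out regardless, would support a real association.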